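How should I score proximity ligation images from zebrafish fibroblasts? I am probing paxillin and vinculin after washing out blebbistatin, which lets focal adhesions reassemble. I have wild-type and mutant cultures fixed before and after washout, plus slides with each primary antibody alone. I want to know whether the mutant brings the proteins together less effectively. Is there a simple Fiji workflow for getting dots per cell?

When proteins gather into clusters, their ligation dots can increase in size as well as number, and sometimes only size changes. An unchanged count could thus conceal adhesion assembly. Experience with another clustering pair, STIM1 and Orai1, varies among labs for untested reasons, so test this in your fibroblasts. Step 6 matters most, and the image settings are reasonable defaults rather than validated rules.

1. Stain compared samples together with identical amplification times, since amplification affects dot size. Take unsaturated confocal images with several pixels across the smallest dot. Keep plane selection consistent, and remember that projections can fuse dots from different depths.
2. Define cells from a separate channel and subtract background.
3. Derive one threshold per experiment from the single-antibody slides, making sure that dots present before washout survive. Automatic thresholding of each image would distort area.
4. Run Analyze Particles inside each cell with a minimum size that removes noise. Skip watershed, circularity limits and a tight maximum size, which would cut up or discard enlarged dots.
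5. Export count, total area and integrated intensity. Calculate mean dot area in µm² as total area divided by count, leaving it blank for cells with no dots.
6. Using only your controls, ask whether count, area or intensity most reliably tells wild-type cells after washout from those before it. Make that your primary readout before looking at the mutant. If count wins, use it.
7. Calculate the washout response within each genotype, then compare those responses across independent experiments.
8. Confirm that area and intensity tell the same story and that nudging the threshold preserves your conclusion. Check it against a functional measure, such as adhesion strength.

Estimate the effect size from your own pilot. If you report area, describe it as a relative index of proximity, because it does not give the number of complexes.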